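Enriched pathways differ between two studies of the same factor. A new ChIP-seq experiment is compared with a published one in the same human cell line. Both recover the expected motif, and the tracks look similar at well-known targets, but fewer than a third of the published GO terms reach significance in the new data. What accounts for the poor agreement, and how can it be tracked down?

The likeliest explanation is that the two studies went from peaks to GO terms differently. The shared motif and similar tracks suggest both ChIPs worked, and lists of significant terms are very sensitive to analysis choices. The quickest test is to put the published peaks through the new annotation and enrichment pipeline, on the same genome build. If the published terms disappear there too, the analysis is responsible. If they survive, the peak sets differ.

The causes to consider, in order, are these.

1. The gene assignment, background or GO release differs. Promoter windows, nearest-gene assignment, enhancer-gene maps and GREAT give very different answers, and a whole-genome background often yields more terms than an expressed-gene one. Use identical settings for both, ideally with GREAT or ChIP-Enrich, which account for large loci collecting peaks by chance. If either pipeline uses an enhancer-gene map, check that unlinked distal peaks go to the nearest gene. The maps are incomplete, so dropping those peaks can lose real terms.

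2. The significance cutoff exaggerates the disagreement. GO terms are heavily nested, so a few genes can push dozens of related terms across the threshold. Check that both studies corrected for multiple testing, then plot their fold enrichments against each other. A good correlation means they largely agree.

3. The peak sets differ in size or sensitivity. Famous targets are usually the strongest sites and look fine even in a shallow experiment. Compare peak counts and the fraction of reads in peaks, then repeat the enrichment on equal numbers of top peaks, say 5,000 each. If agreement returns, weaker sites explain the gap.

4. Binding really differs because of treatment, culture conditions or antibody. This becomes credible when strong peaks are reproducible within one study and absent from the other.

If it remains unclear, reprocess both from raw reads, downsampled to equal depth with the same peak caller and blacklist. Report peak overlap, signal correlation and shared biological themes after collapsing redundant terms with rrvgo, as these measure reproducibility much better than the percentage of matching terms.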